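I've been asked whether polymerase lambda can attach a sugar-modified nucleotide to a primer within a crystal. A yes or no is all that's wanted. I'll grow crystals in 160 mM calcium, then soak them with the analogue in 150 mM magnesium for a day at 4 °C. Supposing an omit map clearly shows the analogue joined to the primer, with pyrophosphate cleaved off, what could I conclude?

I'd be reading product after swapping one bath for another. Product builds up throughout a soak, so it can't tell me what occupies a site at freezing, and the original occupant may largely remain. That could easily happen here. Catalytic site A can stay around 70–80% calcium despite substantial reaction, or full magnesium occupancy at neighbouring site B. If I were identifying that metal, I'd test a calcium/magnesium mixture first.

But the error needs a claim about the metal, and mine concerns a covalent bond. Leftover calcium might reduce the yield, but it can't imitate a new phosphodiester linkage to a recognisable analogue. Accumulated product is exactly the evidence I need. I'll read the omit map as usual and, if the bond is there, answer yes.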